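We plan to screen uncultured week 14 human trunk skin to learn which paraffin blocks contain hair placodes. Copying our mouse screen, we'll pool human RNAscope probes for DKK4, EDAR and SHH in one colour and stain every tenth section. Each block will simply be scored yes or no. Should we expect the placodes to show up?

You are importing markers from mouse, and a structure shared by two species may not express the same genes in both. That does affect one of yours. For reasons nobody has established, DKK4 is essentially undetectable in sections of native human fetal skin. Used alone, it would make you reject blocks that contain placodes.

To mislead you, however, the missing signal would have to change a block's score. Your pool also contains EDAR and SHH, both of which mark human placodes well. A placode will be coloured whether or not DKK4 contributes, and you are making no claim about which transcript supplied the colour.

Expect discrete stained patches in the epidermis wherever a section crosses a placode. Run the pool as planned with your ordinary controls, and keep the blocks that show them.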